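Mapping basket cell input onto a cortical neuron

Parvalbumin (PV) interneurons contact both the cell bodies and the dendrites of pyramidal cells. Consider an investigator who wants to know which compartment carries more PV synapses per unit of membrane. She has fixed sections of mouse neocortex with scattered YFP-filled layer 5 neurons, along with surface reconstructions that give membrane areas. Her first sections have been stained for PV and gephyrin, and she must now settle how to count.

A PV synapse need not contain detectable gephyrin, and the chance that it does depends on its location. Roughly one in ten lacks it on dendrites, compared with between one in five and one in three on somata. For missed fractions s on the soma and d on dendrites, requiring gephyrin multiplies the true soma-to-dendrite ratio by (1 − s)/(1 − d), leaving it about 10–25% too low. The rule also favors large boutons, and better resolution cannot restore what it excludes.

The investigator should therefore define synapses by their receptors.

1. Stain fresh sections for PV, a presynaptic protein such as synapsin or VGAT, and the GABA-A receptor α1 subunit. Touch alone is insufficient, because a bouton can rest against one cell while innervating another.
2. Working in 3D, identify PV boutons that contact the fill, contain the presynaptic protein, and lie opposite α1 on the filled cell's surface. Begin with a maximum edge-to-edge separation of 0.15 µm.
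3. Choose size and brightness cutoffs relative to background, and confirm that the conclusion withstands changing them.
4. Treat any gephyrin signal as a description of an accepted synapse, never as a condition of acceptance.
5. Tabulate all contacts and receptor-confirmed contacts for each cell and compartment. If they support different conclusions, marker coverage may be responsible.
6. Displace the receptor image and rescore it to estimate chance apposition.
7. Identify a subset of synapses independently of the postsynaptic stain, ideally by electron microscopy, and find the fraction detected on somata and on dendrites separately. Subtract false positives from each count, divide by that compartment's detection rate, and then divide by membrane area.

The last step matters most after the change of marker, because a pooled detection rate would leave any compartment bias intact. The completeness of α1 labeling is not established and needs validating for confocal work, with γ2 an option where subunit composition varies. The gephyrin estimates themselves rest on few animals and should not be borrowed as correction factors.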